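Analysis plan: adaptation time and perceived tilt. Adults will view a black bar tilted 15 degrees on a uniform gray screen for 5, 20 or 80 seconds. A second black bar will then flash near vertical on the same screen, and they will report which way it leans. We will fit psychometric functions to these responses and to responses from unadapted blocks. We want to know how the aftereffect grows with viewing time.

Testing on gray can understate a tilt aftereffect when the adaptor has different surroundings, as a contour induced by offset lines does. Here both bars appear on the same untextured gray, so the backgrounds already match and the planned test is appropriate.

For each observer and duration, we will estimate the angle that draws equal numbers of left and right responses, then subtract the unadapted value. We will counterbalance duration order, keep every test on gray, and compare the three shifts within observers.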